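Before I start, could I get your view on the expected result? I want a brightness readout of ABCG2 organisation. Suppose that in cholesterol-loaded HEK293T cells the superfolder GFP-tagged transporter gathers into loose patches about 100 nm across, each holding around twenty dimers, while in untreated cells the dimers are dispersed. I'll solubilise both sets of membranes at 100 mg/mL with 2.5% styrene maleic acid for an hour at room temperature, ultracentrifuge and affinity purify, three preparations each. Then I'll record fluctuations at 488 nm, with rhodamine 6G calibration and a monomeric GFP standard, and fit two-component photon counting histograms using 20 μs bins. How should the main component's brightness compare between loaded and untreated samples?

I'd expect the main component to have about the same brightness in both samples, that of a single dimer. That means roughly twice your monomeric GFP standard, or a little less because some GFP is dark.

The histogram reports how many fluorophores travel together, so what matters is whether extraction preserves the grouping you care about. Styrene maleic acid cuts membranes into discs roughly 10 nm across. The tightly associated ABCG2 dimer should survive that, but your patch is ten times wider than a disc, and a loose patch has little to hold it together once the intervening membrane is cut up.

Could crowding still put several dimers into each disc? A 100 nm patch covers about 8,000 nm², which gives each of twenty dimers about 400 nm², or a spacing near 20 nm. A disc covers only around 80 nm², and one dimer already occupies a good part of that. Neighbours might occasionally be captured together and add to the minor, brighter component, but most particles will carry one dimer. That minor component will also collect aggregates, so I wouldn't use it to measure patch size.

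Equal brightness would therefore tell you nothing about whether cholesterol clustered the transporter. To see the patches, measure in intact membranes, using number and brightness imaging if they are mobile, or super-resolution microscopy. The purified particles remain useful for checking that the basic unit is a dimer.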